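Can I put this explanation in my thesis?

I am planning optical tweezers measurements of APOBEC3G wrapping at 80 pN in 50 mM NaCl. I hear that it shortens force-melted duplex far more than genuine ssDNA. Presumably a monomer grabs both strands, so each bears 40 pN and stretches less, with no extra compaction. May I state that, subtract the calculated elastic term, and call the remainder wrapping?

No, although you can state the effect itself outright. Under your conditions, melted duplex shortens roughly ten times as much as a lone strand, and the extra requires the retained complement.

Load sharing is a likely explanation. It predicts a shortening of x(80 pN) − x(40 pN), where x is the extensible freely jointed chain extension. That comes to about 0.60 − 0.55 = 0.05 nm per nucleotide, which is roughly the right size. But the second strand could instead enable real compaction. And although the oligomerization-deficient F126A/W127A mutant reaches about the same final shortening as wild type, that doesn't show that one monomer spans both strands.

Your subtraction would therefore rest on an unproven model, and a 10% error in the correction would be about as large as the signal you want.

Write that the excess "may reflect load sharing". For wrapping, digest the complement at 50 pN using the exonuclease activity of T7 DNA polymerase, return to 80 pN in 50 mM NaCl, and measure the shortening directly with 50 nM protein.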